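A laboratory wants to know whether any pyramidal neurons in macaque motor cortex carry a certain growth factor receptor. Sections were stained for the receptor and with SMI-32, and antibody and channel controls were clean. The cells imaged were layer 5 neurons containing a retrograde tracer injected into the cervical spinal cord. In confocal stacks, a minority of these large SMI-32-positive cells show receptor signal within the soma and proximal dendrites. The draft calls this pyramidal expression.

Every scored cell contains tracer carried back from the spinal cord, and that settles its identity. To see why, consider how double labeling arises.

SMI-32 binds nonphosphorylated neurofilament H, which occurs in many pyramidal neurons and in some large multipolar neurons that are probably interneurons. In an unselected field, therefore:

Double-labeled cells = receptor-bearing SMI-32 pyramidal cells + receptor-bearing SMI-32 multipolar cells.

When a receptor is confined to interneurons, the second term supplies the entire sum. A few large cells identified by SMI-32 alone would thus need their dendrites traced, and the receptor tested against a marker such as neurogranin, before anyone called them pyramidal.

Here, however, a cell entered the sample only if its axon reached the cord. Corticospinal neurons are pyramidal cells, and cortical interneurons do not project there. The second term is zero, leaving only the first.

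Count the receptor-positive cells as usual, divide by the number of traced SMI-32-positive cells examined, and keep the draft's conclusion. No further identity stain is needed. State that the fraction describes the sampled corticospinal population.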